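Thread fishing line through a Hydra that has no head or foot, leave it for twelve hours, and its head-promoting Wnt genes switch on. In some strains, extra heads follow. In the strain called AEP, you get the gene activity but no extra heads, possibly because its body suppresses them more strongly.

Now take an ageing mutant fruit fly that can barely fly. Stain the nerves on its flight muscles and the branches look long and healthy. But that stain marks membrane, whether or not the synapses are still intact. In both animals, we've observed something real that stops short of the outcome we care about.

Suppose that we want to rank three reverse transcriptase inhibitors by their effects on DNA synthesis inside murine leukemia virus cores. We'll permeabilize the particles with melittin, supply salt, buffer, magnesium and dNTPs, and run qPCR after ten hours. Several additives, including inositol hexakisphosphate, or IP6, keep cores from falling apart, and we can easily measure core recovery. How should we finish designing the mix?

You'll be tempted to let the easy measurement choose for you. But whenever success has several requirements, watching just one makes you too optimistic. A surviving core is our Wnt signal, our handsome nerve branch. Pick the best preservative and you may have hardly any synthesis to inhibit, leaving all three drugs looking alike.

Now for something you couldn't have deduced, and which nobody has explained. In this system, IP6 and dNTPs aren't enough. You need millimolar ribonucleotides too. ATP or CTP works, while GTP, UTP and surplus IP6 give you sturdy cores and poor synthesis. So use 6.7 mM neutralized ATP with 40–80 µM IP6, tune the mix on DNA yield, and confirm long products before adding any inhibitor.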